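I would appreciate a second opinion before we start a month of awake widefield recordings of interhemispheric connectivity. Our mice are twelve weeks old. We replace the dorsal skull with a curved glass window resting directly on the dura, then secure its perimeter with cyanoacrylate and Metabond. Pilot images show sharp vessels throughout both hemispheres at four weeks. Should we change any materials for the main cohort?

A quick verdict against your adhesives would mistake where they sit. Cyanoacrylate and methacrylate cause blind patches when spread across an intact skull, where they can harden with bubbles or drying flaws in the light path. Each hidden pixel then also costs you its opposite partner. For that preparation, UV-cured NOA61 beneath a coverslip allows corrections before hardening, though not every lab finds it better and you would need to check it yourself.

Your glass lies directly on the dura, with adhesive only around its border. There is no cement layer over the cortex in which those defects could form, and your pilot images agree with that. Keep your materials.

Seat the glass, seal the perimeter, and reinforce it with Metabond as you already do, taking care that nothing wicks underneath. Protect the window between sessions. Take a vessel image weekly to watch for the ordinary problems of cranial windows, such as dural thickening or bone regrowth. Then mask the rim, register the sessions, and calculate your bilateral correlations normally.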